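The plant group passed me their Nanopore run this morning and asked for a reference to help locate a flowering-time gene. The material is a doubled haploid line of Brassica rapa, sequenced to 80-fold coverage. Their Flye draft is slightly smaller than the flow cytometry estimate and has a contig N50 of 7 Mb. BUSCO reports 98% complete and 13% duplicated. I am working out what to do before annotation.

The words "doubled haploid" settle most of this for me. Both chromosome sets are copies of one gamete's genome, so the plant is essentially homozygous.

In a highly heterozygous individual, 13% duplication would make me suspect separately assembled alleles and contigs broken between them. If one purge failed to fix things, I would remove the haplotigs' reads, reassemble repeatedly until no haplotigs remained, and select the most contiguous round with acceptably low duplication.

This line has no alternative haplotype to cause that trouble. Brassica underwent an ancient genome triplication and retains many extra gene copies, so I read the duplicated BUSCOs as real paralogs. Forcing the number down could delete the very gene they want, since flowering regulators such as FLC have several copies.

I will keep all the reads and finish normally. That means polishing, screening for organellar and contaminant contigs, and checking that the duplicated genes have ordinary full depth. After comparing BUSCO scores with an existing B. rapa reference under the same settings, I will mask repeats and annotate.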